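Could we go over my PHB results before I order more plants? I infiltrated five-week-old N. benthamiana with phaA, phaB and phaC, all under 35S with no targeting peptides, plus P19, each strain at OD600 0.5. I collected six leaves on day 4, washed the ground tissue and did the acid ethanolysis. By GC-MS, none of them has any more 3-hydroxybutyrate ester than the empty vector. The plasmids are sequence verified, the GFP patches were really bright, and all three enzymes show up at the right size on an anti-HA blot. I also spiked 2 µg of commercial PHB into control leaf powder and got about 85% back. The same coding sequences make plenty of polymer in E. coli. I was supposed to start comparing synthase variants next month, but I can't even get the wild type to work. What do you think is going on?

My best bet is that you harvested too early. Cytosolic PHB builds up slowly and can be undetectable on day 4, even with expression at its peak. Your controls make failed expression or extraction unlikely.

Repeat with the same constructs and empty vector, re-infiltrate the marked areas with fresh cultures on day 5, and harvest on day 13. It's unclear how much the second infiltration adds over waiting, so keep both unless you test them. The blot may be blank by then even with polymer present. Meanwhile, rerun your extracts in selected ion mode if you used full scan, and try spikes of 0.1 to 0.5 µg, since recovering 2 µg doesn't exclude a trace.

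Cytosolic yields are low even then, because acetyl-CoA supply is limited and the mevalonate pathway competes for acetoacetyl-CoA. If you need more, add a plastid transit peptide, such as the Rubisco small subunit one, to all three enzymes. Compare that set with your current one and empty vector on the same plants, and check for processed, mature proteins on an early blot.

If day 13 is also blank, check whether your E. coli test used the same HA tags, because C-terminal fusions can impair PhaC. If you must stay cytosolic, try replacing PhaA with NphT7, which makes acetoacetyl-CoA essentially irreversibly using malonyl-CoA.

Do order the plants, but hold off cloning the synthase variants until the wild type is quantifiable and clearly above empty vector.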